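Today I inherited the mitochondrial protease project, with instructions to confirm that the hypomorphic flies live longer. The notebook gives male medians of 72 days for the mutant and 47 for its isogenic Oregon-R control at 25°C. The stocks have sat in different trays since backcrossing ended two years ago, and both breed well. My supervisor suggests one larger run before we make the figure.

The number that bothers me is 47. Males and diets vary, but 72 could simply be normal. Two years apart is ample time for one tray to pick up Nora virus, which is widespread and easily missed in stocks that breed well. Losing about a third of control lifespan would explain everything, and a larger run would just repeat the bias. The evidence for losses that large is thin, so I need to check directly.

I'll age both stocks three weeks and run RT-qPCR for Nora, A, C and sigma viruses, with a positive control and host reference gene. If either has virus, embryos from both get 3% bleach for three minutes and two one-minute washes in distilled water, though that can't clear sigma.

Seeding both with Oregon-R feces to match their bacteria could undo the cleaning, so I'll use cultured commensals. After two generations I'll retest. Reinfection is easy, so these lines get their own flipping session, and I'll assay old flies from each cohort.

Then I'll run three independent cohorts, add Canton-S, and compare medians by ANOVA with corrected contrasts. If Oregon-R catches up, we have no longevity figure. If it still lags, I'll order a second allele.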